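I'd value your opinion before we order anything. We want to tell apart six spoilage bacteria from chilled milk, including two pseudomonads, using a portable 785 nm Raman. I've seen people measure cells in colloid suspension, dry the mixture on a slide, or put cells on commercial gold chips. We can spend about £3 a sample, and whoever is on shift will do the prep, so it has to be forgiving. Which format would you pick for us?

I'd pick colloid suspension. It averages over many cells, needs little focusing and should cost under £1 a sample. Drying on foil can give more signal, making it my fallback, but spots vary with the operator. Commercial gold chips usually exceed your budget.

I'd start with this routine:

1. Grow pure isolates on one agar for a fixed time, such as 48 hours at 25 °C. Milk itself would swamp the signal.
2. Wash twice in deionised water and adjust to an OD600 of about 1.
3. Mix one volume with nine of citrate silver colloid in a vial that suits your holder. If the signal is weak, try adding sodium chloride to 10 to 20 mM.
4. Wait a timed five minutes, then average three 10 second readings.
5. Run a colloid blank and a reference strain each shift.

The pseudomonads will be the hard part, since much of the signal comes from purines that related species share. Before ordering in bulk, try a small bottle on all six, using five independent cultures each and several operators. Test your classifier, such as PCA with LDA, on days it wasn't trained on. If the pair still overlap, report them together or separate them by PCR.

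Once it works, stock up on one colloid lot and provide premeasured vials.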